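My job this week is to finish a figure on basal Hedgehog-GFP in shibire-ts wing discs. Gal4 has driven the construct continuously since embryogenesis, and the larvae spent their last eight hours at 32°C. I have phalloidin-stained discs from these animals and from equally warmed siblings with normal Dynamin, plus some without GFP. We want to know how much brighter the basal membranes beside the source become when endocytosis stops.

Most people would take matched basal stacks and compare membrane intensity. Is there any reason I should not? That choice goes wrong when expression starts together with the block, because newly made Hedgehog then forms apically biased puncta and the basal buildup is absent. These animals have expressed the construct since embryogenesis, however, and the figure concerns the accumulated pool. Basal membrane accumulation is expected with that history, so I will go ahead.

I will find the basal surface using phalloidin and collect a short stack through it, keeping laser power, gain and depth range constant and avoiding saturation. I will draw cortical masks from the actin channel in a strip of fixed width beside the source. After subtracting the background measured in discs without GFP, I will calculate one mean per disc and report the ratio of blocked to control means with a confidence interval.

Dissections need to be quick, as Dynamin can recover at room temperature. The legend will describe basal accumulation after continuous expression and an eight-hour block.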